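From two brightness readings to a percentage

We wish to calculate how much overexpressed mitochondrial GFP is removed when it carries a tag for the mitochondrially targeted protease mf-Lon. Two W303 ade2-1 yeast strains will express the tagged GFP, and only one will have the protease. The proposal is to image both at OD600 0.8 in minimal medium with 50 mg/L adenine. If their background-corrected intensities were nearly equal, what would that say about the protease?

Let P be the intensity with protease and C the intensity without it. Each reflects the reporter made and imported, less what has been degraded or diluted by growth. For matched cultures, C estimates what P would have been without mf-Lon, so the fraction depleted is D = 1 − P/C.

A defective protease gives D near zero. But in W303 ade2-1, a functional one also gives D near zero for this reporter until adenine runs low. The proposed measurement therefore cannot distinguish them, however many cells are imaged.

To separate the predictions, lower the adenine. Grow both strains at 50 mg/L to OD600 1.2–1.5, wash, and resuspend to about OD600 3 in minimal medium with 1% glucose and 0–2 mg/L adenine. After 2–3 hours, a working system has P below C. How adenine brings this about remains an open question, and the calculation needs no answer to it.

The starting intensity cannot replace C, because brightness also changes independently of the tag, as an untagged control shows by brightening. Harvest all strains together at three hours and calculate D from those samples.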